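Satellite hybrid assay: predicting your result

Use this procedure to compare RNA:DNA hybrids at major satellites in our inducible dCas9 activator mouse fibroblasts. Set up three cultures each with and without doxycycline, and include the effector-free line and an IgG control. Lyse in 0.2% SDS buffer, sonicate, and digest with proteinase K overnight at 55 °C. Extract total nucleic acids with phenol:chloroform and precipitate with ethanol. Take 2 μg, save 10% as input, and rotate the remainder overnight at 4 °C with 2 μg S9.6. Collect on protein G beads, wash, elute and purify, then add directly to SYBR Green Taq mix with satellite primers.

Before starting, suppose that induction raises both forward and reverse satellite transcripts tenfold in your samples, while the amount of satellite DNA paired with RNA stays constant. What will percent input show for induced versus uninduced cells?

Your readout counts satellite DNA recovered on the beads. Forward and reverse transcripts can anneal, and S9.6 also binds double-stranded RNA, so you may well capture more satellite RNA after induction. However, you have no reverse transcription step, and Taq copies RNA very poorly under ordinary PCR conditions. Even tenfold more RNA should add essentially nothing. With no hybrids at all, you would see roughly IgG background.

That RNA could instead hide signal by occupying the antibody. Your 2 μg of S9.6 provides about 27 pmol of binding sites. As a rough, generous estimate, 10 ng of satellite duplex RNA in your sample would offer about 1 pmol of sites, and these bind more weakly than hybrids. Structured ribosomal RNA may also compete, but similarly in both conditions. Satellite RNA would have to become a substantial share of the total nucleic acid to depress recovery much, which is unlikely.

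You should therefore expect about the same percent input in induced and uninduced cells, with a ratio near one, because neither the hybrid-bearing DNA nor the input DNA has changed. An aliquot treated with RNase H before the pulldown would confirm that this shared signal comes from hybrids.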